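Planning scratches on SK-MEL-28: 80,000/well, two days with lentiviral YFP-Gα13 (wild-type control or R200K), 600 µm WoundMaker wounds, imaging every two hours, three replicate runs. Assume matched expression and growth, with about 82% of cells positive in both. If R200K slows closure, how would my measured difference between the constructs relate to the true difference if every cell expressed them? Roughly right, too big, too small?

Transduction or extra tagged Gα13 could alter motility relative to parental cells. However, the comparison sought is between the two constructs, and both arms share the vector, tag, expression level and growth rate. Any effect of wild-type overexpression is also part of the true comparison at 100% expression, so it does not distort this estimate.

The negative cells matter more directly, because closure is measured across the whole population. Each arm contains about 18% of them. If cells contribute roughly independently, their contribution cancels on subtraction, leaving 82% of the true difference.

A further loss could occur if faster negative cells overtook R200K cells and filled the wound. As a rough illustration, if R200K halved migration, negatives would supply about 30% of the entering cells, but that enrichment is already included in the weighted average. To hide most of the effect, they would have to take over the front or pull their neighbours along. Filling 300 µm from each side with negatives alone, at the original density, would require all those within roughly 1.7 mm of each edge. Spreading and division reduce that distance, but a takeover remains unlikely during early closure.

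The measured difference should be roughly right, with a modest underestimate: about four-fifths of the true value, so a true gap of 20 percentage points would read as about 16. Relative wound density during the early, approximately linear phase is the best readout, since time to complete closure gives the faster minority more influence.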